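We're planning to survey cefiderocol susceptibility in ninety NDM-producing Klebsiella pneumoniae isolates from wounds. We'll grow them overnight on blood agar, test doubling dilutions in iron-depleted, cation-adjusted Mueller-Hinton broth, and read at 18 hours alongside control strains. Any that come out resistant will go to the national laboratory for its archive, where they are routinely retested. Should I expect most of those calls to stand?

Yes, I expect so, although this drug and organism bring to mind a case where a substitute assay misleads. Discs can label these bacteria resistant when they are susceptible, even with zones below the area of technical uncertainty. Agar composition and disc brand probably contribute, and such results need confirmation in broth.

That error requires a category inferred from a zone, and you won't be measuring any. Your agar only supplies colonies, while the drug meets the bacteria in the medium used to settle disputed disc results. An isolate right at the breakpoint may move by a dilution on retesting, as with any drug, but there is no reason to expect wholesale reversal. With controls in range, count values above 2 mg/L as resistant, subject to your current table, and report them as planned.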